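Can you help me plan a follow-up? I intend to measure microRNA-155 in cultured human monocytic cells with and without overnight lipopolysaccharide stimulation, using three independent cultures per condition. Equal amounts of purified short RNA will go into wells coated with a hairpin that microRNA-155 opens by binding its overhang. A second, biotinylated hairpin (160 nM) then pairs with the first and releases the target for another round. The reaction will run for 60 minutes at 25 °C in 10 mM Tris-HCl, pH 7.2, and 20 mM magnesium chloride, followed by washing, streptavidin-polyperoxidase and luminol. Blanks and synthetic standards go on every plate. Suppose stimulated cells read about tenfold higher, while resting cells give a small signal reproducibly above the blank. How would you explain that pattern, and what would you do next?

Opening the first hairpin requires both overhang binding and strand displacement through its stem. Could other microRNAs do that? Unrelated sequences would stall even if they briefly bound, and microRNA-155 has no close human paralogue, so they are an unlikely source of this pattern. Your blanks account for spontaneous hairpin pairing.

The natural reading is low basal microRNA-155, strongly induced by lipopolysaccharide through TLR4, NF-κB and AP-1. Convert the readings to amounts using your standards, since tenfold more light need not mean tenfold more RNA. Next, I would confirm the fold change by stem-loop RT-qPCR, then run a time course and test targets such as SHIP1 with a microRNA-155 inhibitor.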